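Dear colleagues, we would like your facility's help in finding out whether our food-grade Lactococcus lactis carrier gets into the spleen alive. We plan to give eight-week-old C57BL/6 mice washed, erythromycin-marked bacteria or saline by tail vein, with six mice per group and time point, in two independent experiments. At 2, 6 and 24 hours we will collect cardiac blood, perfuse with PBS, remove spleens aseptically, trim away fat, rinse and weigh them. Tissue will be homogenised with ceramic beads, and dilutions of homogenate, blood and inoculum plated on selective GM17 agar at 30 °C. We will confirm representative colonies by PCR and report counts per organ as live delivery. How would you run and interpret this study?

A colony on your plates requires a bacterium that was alive when the spleen was processed, which suits your question well. Dead carrier and leftover DNA cannot produce one. Other organisms could, but aseptic collection, erythromycin selection, saline controls and colony PCR together make mistaken identity unlikely.

The strongest alternative is that the colonies come from blood passing through the organ. Perfusion clears the spleen's open circulation imperfectly, so I would not rely on that step alone. However, you also plate cardiac blood from the same animals. A mouse spleen weighs roughly 100 mg, so even treating it as entirely blood would account for only about 0.1 mL. Counts well above the number in that volume of blood cannot reasonably be simple carryover. Trimming and rinsing deal with bacteria on adjacent fat or the capsule.

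Live bacteria could also be missed. Bead homogenisation might kill some, but lactococci are small and thick-walled, and tissue-dispersing conditions are generally much gentler than those needed to lyse them. Marker loss should be limited because the carrier is unlikely to divide much in a day, and the medium and temperature suit its recovery. Breaking chains could shift colony numbers relative to the inoculum, making percentage recovery approximate, but it cannot create viable bacteria. Rapid killing by phagocytes could leave the 24 hour plates empty, which is why your 2 and 6 hour samples are useful.

Splenic capture is expected for particles of this size given intravenously, so recovery would not demonstrate specific targeting, replication or entry into a particular cell type. Your question requires none of those.

I would run the study as planned. I am fairly confident that confirmed counts exceeding what blood could supply would show live delivery after intravenous dosing, with little risk of a false positive. Empty plates would mean that culturable carrier was below the detection limit at that time.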